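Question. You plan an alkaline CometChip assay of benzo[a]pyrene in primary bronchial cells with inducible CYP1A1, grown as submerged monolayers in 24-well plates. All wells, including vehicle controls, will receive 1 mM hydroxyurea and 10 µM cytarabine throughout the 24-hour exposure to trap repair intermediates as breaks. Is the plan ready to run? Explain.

Model answer. The usual worry is that cultured cells cannot activate benzo[a]pyrene, but these have inducible CYP1A1.

Less obviously, the baseline is itself drug-treated. A control that generates the measured signal leaves less room for a response, so a real effect can be missed. For that to matter here, the inhibitors would have to cause substantial breakage on their own. At these concentrations they do raise control damage in bronchial cultures differentiated at the air-liquid interface, which need a downward titration centred on 0.25 mM and 2.5 µM.

These cells, however, are monolayers, and bronchial monolayers tolerate the standard pair. Run the plan as written, with 1 mM hydroxyurea and 10 µM cytarabine, comparing each dose with its vehicle control.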